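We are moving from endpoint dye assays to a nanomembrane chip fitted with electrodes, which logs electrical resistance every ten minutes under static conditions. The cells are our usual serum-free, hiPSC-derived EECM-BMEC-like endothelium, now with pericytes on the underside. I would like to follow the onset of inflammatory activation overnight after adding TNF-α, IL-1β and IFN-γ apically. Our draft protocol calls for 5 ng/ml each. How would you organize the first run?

Replace the single dose with 0, 1, 10, 25, 50 and 100 pg/ml per cytokine, and confirm that the endothelium is still present before reading any trace. Resistance falls both when junctions loosen and when cells detach, so 5 ng/ml could give you a convincing curve of a monolayer being destroyed.

Anticipate activation near 10 pg/ml, widespread barrier failure near 25, and missing cells from 50 to 100. Pericytes should not be relied on to raise those limits. The guidance comes from one line on one chip platform, which makes this run your check of it.

Record a baseline, add the mixture, and log for 16 to 20 hours alongside a coated, cell-free chip. Then survey the full membrane by phase contrast before fixing. Pericytes can be mistaken for endothelial coverage, so confirm with VE-cadherin staining and endothelial nuclear counts. Measure ICAM-1 relative to unstimulated cocultures from the same run.

Use a dose with increased ICAM-1 and unbroken coverage for your time course. Label traces from chips with holes as injury, and keep them in your report.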